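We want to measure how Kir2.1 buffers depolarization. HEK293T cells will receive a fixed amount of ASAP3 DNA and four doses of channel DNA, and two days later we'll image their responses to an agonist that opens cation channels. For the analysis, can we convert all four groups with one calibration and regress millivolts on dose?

The protein you're varying lives alongside the one doing the measuring. When a treatment can reach the reporter directly, a tidy dose dependence may reflect a changing reporter as well as changing physiology.

More Kir2.1 should truly oppose depolarization. But it also suppresses ASAP3, by about half at equal DNA masses, and shifts its midpoint positive, probably by binding it. Your regression would count that lost sensitivity as buffering.

Because Kir2.1 alters the fluorescence-voltage relation according to its expression, you need a calibration for every dose. Clamp cells from each group between −120 and +80 mV, normalize to −120 mV, and fit them individually. Include nonconducting Kir2.1-V302M, which should suppress the sensor too, to separate interference from clamp error. Where curves are nearly flat or vary widely within a dose, measure the agonist response with an electrode before running the regression.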